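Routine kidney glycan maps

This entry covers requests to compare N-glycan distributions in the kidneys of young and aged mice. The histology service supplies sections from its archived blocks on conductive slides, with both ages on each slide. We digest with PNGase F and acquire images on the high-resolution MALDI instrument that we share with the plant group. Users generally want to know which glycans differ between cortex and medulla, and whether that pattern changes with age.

Follow the standard procedure, including the water exchange after retrieval. That exchange is omitted when plant sections are digested with PNGase H+, which needs a pH near 2.6. These requests use PNGase F, which prefers neutral to mildly alkaline conditions, so removing the acid is correct.

1. Confirm from the block record that the tissue was formalin-fixed and paraffin-embedded, since the following steps assume this.
2. Warm the slides at 60°C for one hour to soften the wax and improve adhesion.
3. Dewax twice in xylene for three minutes, then pass through graded ethanol to water. Residual wax obstructs the enzyme.
4. Steam in citraconic buffer near pH 3 for 30 minutes to make the crosslinked proteins accessible.
5. Cool the slides, gradually replace the buffer with water and finish with a water rinse. Leftover acid would suppress PNGase F.
6. Dry in a desiccator so that the enzyme lands on an evenly dry surface.
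7. Spray PNGase F and incubate in a humid chamber at 37°C for two hours. Avoid droplets, which move released glycans.
8. Apply CHCA at 7 mg/mL in 50% acetonitrile with 0.1% trifluoroacetic acid to support ionization.
9. Image in positive mode with 50 µm pixels, which readily separate cortex from medulla.
10. Annotate sodium adducts against a mammalian database. Keep plausible sialylated matches, because mice make these glycans, and reject off-tissue signals.

Run one spare section and a control without enzyme before each batch. Glycan signals should depend on the enzyme and be absent from cracks. If you later adapt this entry for plant tissue and PNGase H+, test fixation and direct drying on a pilot section, because that preparation has had mixed success between labs.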